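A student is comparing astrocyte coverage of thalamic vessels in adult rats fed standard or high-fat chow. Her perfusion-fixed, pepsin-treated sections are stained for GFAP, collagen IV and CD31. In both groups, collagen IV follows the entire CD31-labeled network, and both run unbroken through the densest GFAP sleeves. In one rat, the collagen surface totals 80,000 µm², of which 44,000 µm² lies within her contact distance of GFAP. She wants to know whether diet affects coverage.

**1. When does a collagen IV mask underestimate astrocyte coverage?**

It does so when well-covered segments fail to stain and are left out of the measured surface. This often happens to GFAP-rich vessels in perfusion-fixed adult rat brain, even after pepsin. The vessels must then be outlined with an independent label that is continuous and preserves GFAP staining.

**2. Can this student use her collagen IV mask?**

Yes, she can. CD31 identifies the vessels independently, and collagen IV accompanies it everywhere, including the most heavily wrapped stretches in both diet groups. Her best-covered segments are already included, so she needs no replacement mask or correction.

**3. What is this rat's coverage, and how should she test the effect of diet?**

Coverage is 100 × 44,000 / 80,000, or 55%. She should calculate the same percentage for every rat from its collagen surface, keeping the contact distance constant. She can then compare the diets with the animal as the experimental unit and report the difference with its confidence interval.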